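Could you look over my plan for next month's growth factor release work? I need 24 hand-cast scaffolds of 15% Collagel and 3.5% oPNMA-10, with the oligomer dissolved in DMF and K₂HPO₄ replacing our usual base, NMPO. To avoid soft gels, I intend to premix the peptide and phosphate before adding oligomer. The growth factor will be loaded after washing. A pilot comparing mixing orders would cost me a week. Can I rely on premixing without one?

Yes, you can. Your peptide, oligomer, concentrations and solvent are the very ones for which premixing is known to give swollen stiffness comparable to NMPO gels. The softer gels come from combining phosphate with oligomer and briefly vortexing in the peptide, which your plan avoids.

For each scaffold, put 160 µL of 37.5% (w/v) aqueous Collagel in a flat-bottomed glass vial and add 40 µL of 0.87 M K₂HPO₄. Read the bottle carefully, as K₃PO₄ gives weaker gels even with premixing. You will see a white precipitate. Mix thoroughly for at least 30 s, until it has all gone, and be as strict with the last vial as with the first. Only then add 200 µL of 7% (w/v) oPNMA-10 in DMF and shake for 5 s.

Expect setting to take about three times as long as you are used to. Give the gels two days of ambient drying, one day at 600 mbar and three days of washing in phosphate-buffered saline. Go ahead and cast all 24.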